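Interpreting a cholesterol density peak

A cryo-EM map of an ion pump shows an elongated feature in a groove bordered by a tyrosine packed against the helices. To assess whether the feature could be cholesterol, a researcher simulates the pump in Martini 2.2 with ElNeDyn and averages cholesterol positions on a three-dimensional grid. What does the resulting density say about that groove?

The tyrosine's ring lies outside the backbone network, so it can turn toward lipid without raising backbone RMSD. Density is an average over frames. If a fraction f has the ring inward, then ρ = f·ρ_in + (1 − f)·ρ_out. The departure from the intact groove's density is therefore (1 − f)(ρ_out − ρ_in), which further sampling cannot remove. Estimate it by classifying frames against the atomic model's ring-to-core distance. If flips alter the density or dominate the run, yet structures and atomistic simulations support inward packing, restart inward and restrain that distance throughout production.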